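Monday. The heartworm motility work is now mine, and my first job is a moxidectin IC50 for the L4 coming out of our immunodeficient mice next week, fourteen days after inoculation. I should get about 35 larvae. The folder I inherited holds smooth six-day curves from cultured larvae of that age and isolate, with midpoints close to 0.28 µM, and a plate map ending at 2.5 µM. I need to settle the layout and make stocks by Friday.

Reusing that map is tempting, but those curves describe worms raised in a dish. Such worms stay active for weeks while remaining short, often failing to finish their moult and barely expanding their Wolbachia. They are probably just fragile, although that explanation isn't proven. Larvae from mice can be a couple of orders of magnitude less sensitive to moxidectin, so stopping at 2.5 µM could cost me the harvest for a flat line.

The ceiling is the main decision, then. Multiplying 0.28 µM by 300 to 1,000 gives 84 to 280 µM. I want to reach at least 100 µM, expecting a midpoint somewhere in the tens.

I can afford seven groups of five: vehicle, 0.3, 3, 10, 30, 60 and 100 µM. One dose near the old IC50 is enough. Spare larvae can go at 200 µM if the drug stays dissolved there.

Solubility is this week's task. I'll make the upper doses in complete medium, leave them in the incubator and examine them for crystals. Even if they look clear, I'll record them as nominal. The vehicle wells will get as much solvent as the strongest dose.

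I also need age-matched cultured larvae running beside them, with low doses included. The size of this shift is only thinly supported, and that is how I can check it here. Photographs of both groups will let me compare length and moulting.

On day six I'll count immotile larvae and fit the percentage as bottom + (top − bottom) × C/(IC50 + C), C being concentration. Before believing the fit, I'll check that the raw responses cross 50%. If they fall short, my answer is "above the highest usable dose". If they cross without flattening, it is approximate.

My report should explain that a large paralysis IC50 alone shows neither resistance nor failure in animals. I won't carry the ratio over to other drugs without measuring it.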